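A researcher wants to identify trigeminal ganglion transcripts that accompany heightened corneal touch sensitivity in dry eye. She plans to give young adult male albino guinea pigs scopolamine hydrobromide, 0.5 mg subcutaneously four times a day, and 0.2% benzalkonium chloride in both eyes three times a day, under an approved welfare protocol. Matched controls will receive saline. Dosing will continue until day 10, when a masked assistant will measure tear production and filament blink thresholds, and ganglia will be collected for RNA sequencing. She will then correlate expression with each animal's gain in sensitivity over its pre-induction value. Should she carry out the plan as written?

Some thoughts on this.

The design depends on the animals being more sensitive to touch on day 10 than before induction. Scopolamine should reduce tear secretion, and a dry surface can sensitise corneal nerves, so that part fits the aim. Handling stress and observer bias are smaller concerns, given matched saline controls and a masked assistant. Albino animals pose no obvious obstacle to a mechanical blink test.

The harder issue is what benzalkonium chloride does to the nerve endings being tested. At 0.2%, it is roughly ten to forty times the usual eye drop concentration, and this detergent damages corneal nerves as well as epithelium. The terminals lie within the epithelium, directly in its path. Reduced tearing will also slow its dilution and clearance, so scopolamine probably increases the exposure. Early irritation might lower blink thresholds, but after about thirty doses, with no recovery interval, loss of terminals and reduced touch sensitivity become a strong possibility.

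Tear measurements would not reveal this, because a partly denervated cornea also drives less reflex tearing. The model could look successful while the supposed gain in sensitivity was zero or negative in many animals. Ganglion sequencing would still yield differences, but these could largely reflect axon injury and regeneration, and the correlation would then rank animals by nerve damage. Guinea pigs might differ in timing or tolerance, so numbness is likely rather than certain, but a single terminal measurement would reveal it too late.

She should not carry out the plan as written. Before replacing the inducing agent, though, I should ask whether numbness is the end state or only a stage. Injured nerves can become hyperexcitable, but that does not tell me whether they will do so under continuing detergent exposure, or when. That part has to come from what has been observed experimentally in this model.

In guinea pigs on this regimen, the course has two phases. Near day 10 there is oedema, sometimes ulceration, and very little response to touch. By about day 21, despite unchanged dosing, the acute damage has largely settled, tear production remains low, and the cornea is more sensitive than normal. Support for this timing is fairly thin, so it needs confirming in her animals.

Collecting on day 10 would therefore spend every animal, and the sequencing budget, on the opposite phenotype. She might label injury transcripts as markers of heightened sensitivity, or conclude from the thresholds that the model had failed and abandon it just before it became useful.

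She should keep both agents and move collection to about day 21, extending veterinary monitoring and humane endpoints through the ulcer phase. Ganglia should be taken only once oedema and ulcers have largely resolved and masked testing shows blinking to longer filaments than in saline controls. Her correlation will then involve a real gain over the pre-induction value.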